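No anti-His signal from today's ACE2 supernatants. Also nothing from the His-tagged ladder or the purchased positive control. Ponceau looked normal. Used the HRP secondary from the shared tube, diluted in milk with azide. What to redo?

Redo the secondary step without azide, which inhibits HRP. With both controls blank and Ponceau normal, detection failed, so your supernatants may be fine.

- Wash the same membrane in TBST four times for 5 to 10 minutes. There's no need to strip it.
- Add fresh secondary, typically 1:5,000 in fresh azide-free milk, for an hour, then wash and develop.
- Meanwhile, add 1 µL of that dilution to a little ECL and image it. If it stays dark, try another HRP conjugate to distinguish a dead shared tube from bad substrate.

If the ECL glows but the controls stay blank, check that the secondary matches the primary's host species, then reprobe with fresh anti-His in BSA, since milk weakens some His antibodies.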